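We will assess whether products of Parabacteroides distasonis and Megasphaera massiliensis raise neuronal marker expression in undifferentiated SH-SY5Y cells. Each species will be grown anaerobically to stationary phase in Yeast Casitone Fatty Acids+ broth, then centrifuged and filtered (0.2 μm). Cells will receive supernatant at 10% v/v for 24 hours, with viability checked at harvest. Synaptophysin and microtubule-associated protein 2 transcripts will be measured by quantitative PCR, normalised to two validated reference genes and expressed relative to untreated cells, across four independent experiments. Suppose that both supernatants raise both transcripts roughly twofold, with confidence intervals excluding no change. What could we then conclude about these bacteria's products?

Your qPCR will report the response to everything in the added liquid, and that includes the broth. Untreated cells receive none of it, so the comparison combines bacterial products with whatever medium components remain after growth.

That matters with this broth, which contains yeast extract, casein digest and deliberately added short-chain fatty acids. Typical recipes have roughly 30 mM acetate and 9 mM propionate, plus smaller amounts of valerate and branched acids. At 10%, your cells would receive roughly 3 mM acetate and approaching 1 mM propionate before any bacterial contribution. Propionate and valerate inhibit histone deacetylases, and such inhibition can raise neuronal gene expression in SH-SY5Y cells. These concentrations could plausibly account for much or all of a twofold change. Good viability and stable reference genes would not exclude this, since the induction would be real.

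The bacteria could certainly contribute, especially through butyrate and valerate from M. massiliensis. However, similar responses to two metabolically different species are also just what you would see if their shared broth were responsible.

You could conclude only that both spent-broth preparations raise these transcripts relative to untreated cells, and could not yet attribute the rise to bacterial products. Add uninoculated broth from the same batch, incubated, centrifuged and filtered identically, at 10% v/v with matched final pH. Compare each supernatant directly with that control. An increase above it would support a bacterial contribution, whereas a similar twofold rise with broth alone would point to the medium.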